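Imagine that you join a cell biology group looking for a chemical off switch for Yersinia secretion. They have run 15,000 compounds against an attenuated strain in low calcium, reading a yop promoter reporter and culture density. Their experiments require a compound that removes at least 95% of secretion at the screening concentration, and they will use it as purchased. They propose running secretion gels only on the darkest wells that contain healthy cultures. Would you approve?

You should. Remember when this reporter lets us down. It senses export through feedback that seems to need a block of about 70% or more, so it can overlook a compound that merely halves secretion. If you wanted those, you would measure secretion across the library.

But this group needs 95%. Although the threshold is only approximate, their requirement lies well beyond it, and any compound they can use should turn the reporter down. So go ahead and pick the dark wells, retest them, rule out toxicity, and confirm the block on gels.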